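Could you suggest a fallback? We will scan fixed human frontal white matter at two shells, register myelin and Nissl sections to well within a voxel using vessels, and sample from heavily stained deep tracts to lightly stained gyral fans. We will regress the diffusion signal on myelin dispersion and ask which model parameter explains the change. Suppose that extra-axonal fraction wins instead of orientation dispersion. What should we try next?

Most people would blame alignment, but registration well within a voxel makes that a poor first suspect. I would look at your sampling, which changes two things at once. When a second trait feeds into a score, cases that differ in that trait seem to differ in whatever the score is named after.

Psychologists meet this when they count choices of the lower-valued option as exploration. After rewards reverse, that option is the old favourite, so people with stronger habits look more adventurous.

Your dispersion slope may similarly contain falling myelin density, which would make fanning fibres look like missing axons. This happens in fixed macaque white matter. In human tissue it is a suspicion, so begin by plotting stained area fraction against dispersion.

If they are strongly anticorrelated, expect density to control the verdict until you regress them jointly. Spreading axons and removing them reduce anisotropy in much the same way, leaving a slight shift in the spherical mean to choose between them, and density supplies that shift. Centre the area fraction and dispersion from each stain, and fit all four together with an intercept. Then score the candidates again. A changed winner signals shared variance, and a pure dispersion effect should leave both shells' means essentially flat.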